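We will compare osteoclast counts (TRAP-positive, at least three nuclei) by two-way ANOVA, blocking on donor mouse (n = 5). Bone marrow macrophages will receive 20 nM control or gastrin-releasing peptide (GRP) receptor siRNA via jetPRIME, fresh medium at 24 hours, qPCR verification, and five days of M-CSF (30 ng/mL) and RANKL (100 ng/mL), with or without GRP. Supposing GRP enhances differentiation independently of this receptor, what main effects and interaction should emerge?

If GRP acts independently of this receptor, removing the receptor should leave its effect intact. GRP should therefore raise osteoclast counts by a similar amount in control and knockdown cultures, provided qPCR confirms substantial knockdown.

Transfection could kill or slow some macrophages, leaving fewer precursors to fuse. However, all four groups receive the same reagent, siRNA concentration and medium change, so that cost is shared and would lower counts throughout. Distorting the comparison would take toxicity specific to one siRNA sequence, or losses so severe that few osteoclasts formed anywhere. Neither is particularly likely at 20 nM with fresh medium at 24 hours and M-CSF support. Each siRNA also has its own untreated baseline against which the GRP response is measured.

Blocking on mouse will remove donor differences in overall yield. We will report the GRP increase under each siRNA and the confidence interval for their difference, since that interval shows how closely the responses agree with five donors.

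We expect a main effect of GRP, with more TRAP-positive multinucleated cells in treated cultures, no main effect of siRNA, assuming the receptor has no separate role in baseline differentiation, and no GRP × siRNA interaction. The plot should show two roughly overlapping, parallel lines rising with GRP.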